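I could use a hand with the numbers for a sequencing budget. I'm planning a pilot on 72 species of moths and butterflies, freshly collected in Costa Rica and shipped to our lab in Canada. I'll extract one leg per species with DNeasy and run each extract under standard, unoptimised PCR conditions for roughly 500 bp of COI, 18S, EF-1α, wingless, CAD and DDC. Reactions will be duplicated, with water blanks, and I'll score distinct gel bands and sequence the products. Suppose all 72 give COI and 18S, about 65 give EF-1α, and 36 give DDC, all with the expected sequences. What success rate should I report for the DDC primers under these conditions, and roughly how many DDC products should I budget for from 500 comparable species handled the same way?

Standard extraction and PCR assume reasonably fresh tissue containing enough intact DNA and few inhibitors. A leg from a recently collected moth or butterfly normally meets those requirements, but small legs or humid transit could leave too little template. COI and 18S alone would not exclude this, because both are present in many copies per cell. EF-1α is the more useful comparison, since it is a low-copy nuclear target of similar length and works in about 90% of the same extracts. Even if all seven EF-1α failures were poor extracts that also failed for DDC, excluding them would only raise DDC success to 36 of 65, or 55%. Template quality is therefore a minor contributor, and such losses belong in the budget anyway.

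Primers for nuclear coding genes also rely on conserved binding sites and, if developed on cDNA or a few reference species, on the absence of long intervening introns. Diverse Lepidoptera may not all meet those conditions, and mismatches or introns could well explain many DDC failures. That would matter if a missing band were taken to mean a missing gene. Here the quantity wanted is the yield of correct products under a fixed protocol, so these are real failures that should recur at a similar rate in comparable species. Sequencing has confirmed that the successes are DDC.

The rate to report is 50% (36 of 72 species) under these unoptimised conditions, with a 95% confidence interval of roughly 38 to 62%. For 500 comparable species handled the same way, the budget should assume about 250 DDC products, with a plausible range of roughly 190 to 310. Sequencing one product per species in both directions means about 500 reads, and allowing for about 620 would cover the upper end.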